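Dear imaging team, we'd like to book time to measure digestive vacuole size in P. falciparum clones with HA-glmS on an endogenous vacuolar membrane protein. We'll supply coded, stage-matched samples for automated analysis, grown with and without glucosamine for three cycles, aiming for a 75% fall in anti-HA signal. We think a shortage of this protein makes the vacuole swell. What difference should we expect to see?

Scoring bias would ordinarily be our first concern, but coded samples and automated analysis take care of it. Prediction is harder because your comparison begins from a genetically altered state of unknown abundance. A large fall creates a shortage only if the starting amount wasn't correspondingly large.

If your untreated clones are near normal, a quarter of the protein will remain, and your hypothesis predicts swelling. If they start 2.5-fold high, about 63% will remain, and you might see nothing and abandon a correct idea. Treated cells might even look healthier.

The HA-glmS insertion alone can produce a rise of that size, through a mechanism nobody has identified, so we can't forecast your result until the baseline is measured. Please add the unmodified parent, with and without glucosamine, and send three biological replicates of all four groups. Keep part of each harvest for a native-antibody blot or targeted mass spectrometry, since anti-HA won't detect the parent's protein. We'll plot vacuole size against abundance relative to the untreated parent. Unswollen vacuoles will count against your idea only if the treated clones fall well below that level.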